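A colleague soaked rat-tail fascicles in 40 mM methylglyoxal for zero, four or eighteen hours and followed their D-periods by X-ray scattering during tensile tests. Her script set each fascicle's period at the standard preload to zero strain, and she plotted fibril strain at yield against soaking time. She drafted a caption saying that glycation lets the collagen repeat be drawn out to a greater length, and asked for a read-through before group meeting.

Every zero in this figure was set after the soak. At such concentrations, methylglyoxal can shorten the preload period, D₀, by a nanometre or two, rivalling the two to three nanometres a native repeat gains before yield. Much or all of any extra strain could be recovery of that shortening, so the figure cannot yet support the caption.

She should first tabulate D₀ by soaking time. If it barely moves, her analysis stands. If it falls, the main figure should show stress against D in nanometres. She should read D at the 0.2% offset tissue yield, using two Gaussians wherever peaks split, and calculate Δextension = ΔD_yield − ΔD₀ for each soak minus control. Each term needs a confidence interval from a model that includes batch. The caption survives only if ΔD_yield is convincingly positive, although the percentages can remain alongside.

Any stiffness claim should rest on the steepest slope of smoothed fibril stress against D, in MPa/nm. With negligible matrix load, tissue stress divided by about 0.74 gives that stress.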